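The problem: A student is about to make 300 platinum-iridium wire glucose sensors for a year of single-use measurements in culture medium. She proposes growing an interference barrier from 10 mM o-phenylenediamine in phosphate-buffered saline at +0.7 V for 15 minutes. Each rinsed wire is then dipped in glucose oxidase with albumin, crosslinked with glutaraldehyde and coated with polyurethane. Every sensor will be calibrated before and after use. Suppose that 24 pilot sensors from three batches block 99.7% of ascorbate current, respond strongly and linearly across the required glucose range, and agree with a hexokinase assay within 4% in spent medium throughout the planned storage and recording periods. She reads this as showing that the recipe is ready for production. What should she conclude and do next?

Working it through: Take one wire from the plating bath to its final reading. Oxidising o-phenylenediamine lays down a thin, self-limiting film that passes hydrogen peroxide and excludes larger molecules such as ascorbate. Leftover monomer could be carried forward and harm the enzyme, but the wire is rinsed, and the strong glucose response shows that ample activity survives. The enzyme is applied after polymerisation, so it never experiences that bath.

Glutaraldehyde and the polyurethane solvent come next, and either might damage the enzyme or open defects in the barrier. The pilot sensors have been through both, however, and still block 99.7% of ascorbate current. Polyurethane also has to restrict glucose enough that oxygen does not become limiting, and linearity across the required range indicates that it does.

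The wire then sits in storage, where the enzyme can decay and the film can loosen. A test of fresh sensors alone would leave that open, but hers held their accuracy throughout the planned storage period. Single use means that wear from repeated experiments never arises.

In culture medium, the sensor meets proteins that foul it, oxidisable compounds other than ascorbate, and possibly pyruvate, which consumes peroxide. These are the most serious candidates, because calibration in clean buffer could miss a bias that exists only in medium. Yet agreement within 4% was obtained in spent medium, over the full recording period, against hexokinase. That assay depends on neither peroxide nor electrode oxidation, so the two methods are unlikely to share an error. Whatever interference occurs is evidently small under her conditions.

Lastly, hand dipping will make sensitivities differ among 300 wires. Success with 24 sensors across three batches shows that the recipe is reproducible, although it cannot promise that every wire will work. Her planned calibration before and after each use already corrects individual sensitivity and exposes the occasional failure.

Each plausible weakness has been tested by the pilot or is covered by her routine, so I am confident that her reading is right. She should make the 300 sensors with the recipe unchanged.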